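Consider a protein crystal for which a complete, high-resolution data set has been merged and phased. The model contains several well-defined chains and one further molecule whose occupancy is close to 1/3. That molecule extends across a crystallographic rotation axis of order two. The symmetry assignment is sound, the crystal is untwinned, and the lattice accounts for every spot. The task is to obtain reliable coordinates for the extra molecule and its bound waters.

The usual approach is to lower the contour and build, but the density here is (ρ₁ + ρ₂)/3, the sum of two overlapping orientations. No threshold recovers either term.

This sum arises because each real site holds orientation 1, orientation 2 or nothing, and diffraction averages them. A crystal cycling regularly through those states would have the same average without overlap. We can therefore build in that imaginary crystal.

Choose the smallest clash-free repeat, say a′ = 3a, and verify that the original space-group operators reproduce it. Copy every ordered chain by a and 2a, place the weak molecule once where it avoids its mates, and set all occupancies to 1.

Since h/a = 3h/a′, each observation takes the index (3h, k, l), which REINDEX applies. Completeness becomes one-third. Every measured Fourier wave still repeats after a, so observations alone reproduce the overlap. Only the unmeasured terms can distinguish the three sites.

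The decisive step follows. Extend the free-R flags to all supercell reflections, leaving existing assignments intact, so that REFMAC5 inserts DFc for the missing 2mFo−DFc terms. The molecules now separate, and about 1.5σ corresponds to the former 0.5σ.

Nothing measured distinguishes the translated ordered chains, so they must stay identical. In Coot, correct one copy of each along with the weak molecule, and add waters and ions. Regenerate the others every round, then refine with NCS restraints.

With two-thirds of the terms calculated, built features look too convincing and unbuilt ones too faint, so validate geometry and rotamers each round. The difference map lacks those terms and repeats after a, so assign its peaks by chemistry and contacts.

Finally, undo the construction. Restore the original cell, delete duplicates and set only the weak molecule and its solvent to 0.33. Run REFMAC5 once against the original data. Deposit that model, describing the disorder and attaching the supercell coordinates and map coefficients.

Practical evidence is scant, and other occupancies and resolutions worse than about 1.6 Å are untested. Check R-free and difference density after collapsing.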